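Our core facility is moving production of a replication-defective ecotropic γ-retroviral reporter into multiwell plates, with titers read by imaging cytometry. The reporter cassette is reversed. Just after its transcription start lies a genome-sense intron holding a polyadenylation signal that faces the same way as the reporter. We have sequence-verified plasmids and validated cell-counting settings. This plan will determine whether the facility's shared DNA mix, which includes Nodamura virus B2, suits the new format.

The reference condition will omit B2. The intronic signal already terminates the antisense transcript, preventing the double-stranded RNA that makes B2 useful elsewhere. Carrying over the shared mix could therefore sacrifice titer. Evidence for this penalty is limited, so we will estimate its size locally.

On at least three separate days, we will prepare a matched pair of transfections. One will receive B2 at half the transfer plasmid amount, and the other will receive the same mass of empty plasmid.

Only target wells below 20% positive will enter the analysis. Transducing units per mL will equal positive fraction × cells seeded ÷ supernatant volume in mL. We will report each day's ratio of titer with B2 to titer without it, along with the geometric mean. Image fields will not count as independent replicates, and dark producer wells will be retained because termination should silence their reporter.

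B2 will be adopted only if it consistently helps. If both conditions yield poorly, we will inspect the backbone for competing splice sites around the packaging signal.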